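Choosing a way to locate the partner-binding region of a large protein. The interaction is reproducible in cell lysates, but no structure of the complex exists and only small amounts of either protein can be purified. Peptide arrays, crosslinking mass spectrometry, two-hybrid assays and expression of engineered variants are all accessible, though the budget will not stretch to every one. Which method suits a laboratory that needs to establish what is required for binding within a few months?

I would express engineered variants and test them by co-immunoprecipitation. This builds on your working lysate interaction, needs no purified protein and directly tests what is required.

1. Design six to ten tagged truncations and internal deletions, using AlphaFold to place boundaries at the edges of folds. When deleting a domain, remove any tandem copies too but keep the adjoining linkers, which may carry binding sites themselves. Try predicting the complex too, as a source of candidate contacts.
2. Test them alongside full-length protein and a tag-only control, keeping your established lysis conditions. Compare partner recovery per amount of bait captured. Knockout cells help if the protein oligomerises, since endogenous copies can bridge the interaction.
3. Look for a region whose deletion abolishes binding and which binds on its own. Binding alone doesn't make it necessary.
4. Substitute small clusters of conserved surface residues there, leaving buried ones alone, since a damaged domain can impair a protein that binds well without it. Check that nonbinding variants, including deletions, remain soluble, localise correctly and retain another partner or activity, because misfolding also abolishes binding.

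Allow about six weeks for each of the two rounds, coarse and fine.

Keep any remaining money for a peptide array if the region proves short and disordered. Two-hybrid is useful for screening many mutants, provided the pair interacts in yeast. Crosslinking mass spectrometry is the fallback if the site spans several domains, but it consumes material and shows proximity rather than requirement. Calling the interaction direct will eventually need a small test with purified fragments.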